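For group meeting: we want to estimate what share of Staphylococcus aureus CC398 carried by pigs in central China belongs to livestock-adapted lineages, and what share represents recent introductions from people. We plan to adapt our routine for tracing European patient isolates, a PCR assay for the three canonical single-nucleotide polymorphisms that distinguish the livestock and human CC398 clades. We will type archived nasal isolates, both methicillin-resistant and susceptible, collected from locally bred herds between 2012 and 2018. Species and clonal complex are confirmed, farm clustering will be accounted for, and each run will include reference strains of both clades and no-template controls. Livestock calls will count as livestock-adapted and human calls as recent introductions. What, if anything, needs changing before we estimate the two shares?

The laboratory side looks well covered. Confirming species and clonal complex keeps other pig lineages out, the reference strains and blanks check the calls, and including susceptible isolates avoids selecting on resistance. You've allowed for farm clustering too. So I'd expect the PCR to read those three positions correctly, and I'm wondering more about what the calls mean.

The livestock markers identify one branch of CC398, the one that expanded in European livestock. The human side is essentially the ancestral diversity from which that branch arose. The markers record descent, and there's no reason they must change whenever a strain adapts to pigs. For a European patient, that is a useful shortcut, because the likely animal source belongs to that branch.

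But does the shortcut carry over to locally bred Chinese herds? Suppose a human-type strain entered those pigs decades ago and has spread among them ever since. It would still give a human call, exactly like a strain caught from a farm worker last month. With human-type CC398 circulating in China, and these herds having their own history, we can't assume that hasn't happened. Your reference strains wouldn't expose it, since the assay would be working perfectly.

Could the archive settle it? Finding human calls on many farms over several years would be suggestive, but repeated introductions could produce that as well. Loss of the human immune-evasion genes would be another hint, though it wouldn't date the jump. We need to know whether the pig isolates form their own persistent branches or sit scattered among close human relatives. Otherwise we risk counting an established pig lineage as recent spillover, which could even reverse the two shares.

So I'd keep the PCR as a first sort, then sequence the human-call isolates, or a sample spanning farms and years, and place them in a phylogeny with Chinese human and international livestock genomes. Estimate the shares from that tree, leaving ambiguous isolates unassigned, and until then report only clade frequencies.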